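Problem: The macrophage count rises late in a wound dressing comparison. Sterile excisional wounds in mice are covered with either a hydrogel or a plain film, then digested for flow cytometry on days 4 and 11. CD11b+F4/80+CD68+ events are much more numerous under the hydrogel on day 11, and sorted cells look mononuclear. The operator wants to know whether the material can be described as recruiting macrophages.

Possible cause: The gate may hold two populations. In inflamed mouse skin, Ly6G+ cells unlikely to come from monocytes can carry F4/80 and CD68, appear mononuclear and build up late. A Csf1r reporter would not help, because they can express that too. This pattern comes from infected skin, and its frequency in sterile wounds is unestablished, so test for it directly.

Check: Repeat both harvests with antibodies to Ly6C and Ly6G. Choose 1A8, since RB6-8C5 recognizes both proteins. Select CD11b+ singlets negative for CD19, CD90 and NK1.1. Divide Ly6C+Ly6G− from Ly6C+Ly6G+ events first, and only then read F4/80 and CD68 against fluorescence-minus-one controls. Subtract the Ly6G+ percentage from 100% to obtain the largest possible monocyte/macrophage share.

Action: If Ly6G+ events are rare under both dressings, keep the original interpretation. If they account for the rise, report them by phenotype and check their likely origin in CX3CR1 reporter mice, where monocyte-derived cells would generally be labeled. Until then, say only that more CD11b+ myeloid cells accumulate under the hydrogel.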